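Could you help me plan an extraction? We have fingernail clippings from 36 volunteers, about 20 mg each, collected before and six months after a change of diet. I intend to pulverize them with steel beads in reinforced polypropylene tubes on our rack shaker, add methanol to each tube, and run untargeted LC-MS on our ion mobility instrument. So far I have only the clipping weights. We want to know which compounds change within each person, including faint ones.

Make one change: move the dry powder into a clean tube before adding methanol. Steel beads scratch plastic, even in reinforced tubes, and solvent extracts contaminants from the damaged wall. These can suppress your faint compounds in the ion source, before mobility separation. Blank filtering cannot restore those signals, whereas weighing corrects for powder left behind.

1. Rinse the milling tubes three times with methanol. Wash the beads three times with water and three times with isopropanol. Dry everything completely.
2. Wash the clippings and vacuum-dry them to constant mass.
3. Mill small pieces dry with three beads. Using spare nail, start at 30 seconds and choose the shortest time at which blank-filtered feature counts level off.
4. Tip the powder, without beads, into a clean, tared tube and record its mass. Do not scrape or rinse out the remainder.
5. Add 1 mL of methanol and sonicate in an ice bath for one hour.
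6. Centrifuge until clear, and evaporate a fixed volume of supernatant in a clean tube under vacuum at room temperature.
7. Redissolve in 100 µL of 1:1 acetonitrile and water and move to a glass insert. Use a pooled extract to find the injection volume giving the most features with little saturation.
8. Carry blanks through everything, including milling and a mock transfer. Discard features below three times their blank intensity.
9. Divide each intensity by the transferred powder mass, since the clipping weights include material you never extracted. Then compare each person's two visits.

The evidence for transferring is limited, so measure the benefit with your own tubes. Compare feature counts and total signal between blanks extracted in milled tubes and transfer blanks. Inspect the nail extracts for polymer series too, because empty tubes may wear differently and plastic debris can travel with the powder.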